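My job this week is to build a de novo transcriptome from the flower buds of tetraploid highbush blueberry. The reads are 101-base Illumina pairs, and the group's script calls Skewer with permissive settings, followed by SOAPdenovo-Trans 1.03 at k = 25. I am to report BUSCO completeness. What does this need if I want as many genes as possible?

My instinct is to save every read I can. With Trinity or Trans-ABySS, that usually buys a little completeness. With this assembler and these data, though, the permissive Skewer step costs about half the BUSCO genes that strict trimming would give me. That is the line to change.

I'll archive the raw reads, since correction could mask variants we want later, and run Rcorrector on its defaults. Correction alone won't be enough. Next comes Trimmomatic, with adapter clipping first, then SLIDINGWINDOW:4:15 and MINLEN:30, and I'll assemble whatever survives.

The log may show close to a quarter of the reads gone. I mustn't relax the settings over that, because I am after assembled genes, and the smaller read set yields more of them.

Is k = 25 worth keeping? Given strictly filtered input, SOAPdenovo-Trans can reach or pass Trinity's completeness at k = 21 or with several k-mers. I'll replace the trimming step today, then run those options beside Trinity and choose on completeness, contiguity and accuracy.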